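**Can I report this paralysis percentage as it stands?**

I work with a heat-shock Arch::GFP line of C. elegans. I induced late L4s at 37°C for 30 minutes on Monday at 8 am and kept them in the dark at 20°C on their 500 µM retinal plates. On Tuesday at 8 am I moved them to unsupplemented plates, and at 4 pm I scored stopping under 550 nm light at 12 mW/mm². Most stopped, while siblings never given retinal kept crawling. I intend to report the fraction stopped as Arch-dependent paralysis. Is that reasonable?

**Best answer**

Yes, it is. Moving worms off retinal causes trouble when it happens at heat shock or within the first few hours. The free supply seems to dwindle in about 6 hours, before Arch reaches full effect at around 12, so the protein goes largely unloaded and the animals keep moving.

Your worms stayed on retinal for 24 hours after induction. Their Arch accumulated while cofactor was plentiful, and loaded Arch can function for at least a day without further feeding. Your eight hours on unsupplemented plates fall well inside that period, so you have no need to refeed or repeat.

Divide the number that stopped by the number tested, and give a binomial confidence interval for each group. State your stopping criterion, the light intensity, and the times of induction, transfer and scoring. The siblings that kept crawling support your reading, since they argue against the light alone causing the stops. If you add replicates, score them at the same interval after heat shock, because responsiveness fades substantially by the third day.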